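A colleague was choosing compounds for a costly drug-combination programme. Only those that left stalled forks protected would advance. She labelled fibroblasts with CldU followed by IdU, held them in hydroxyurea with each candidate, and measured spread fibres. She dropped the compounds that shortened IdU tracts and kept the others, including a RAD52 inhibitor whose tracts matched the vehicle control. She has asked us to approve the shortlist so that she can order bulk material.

Most people would sort the compounds by tract length, just as she did. However, a tract remains visible while either labelled strand survives. If MRE11 removes only one strand from a reversed fork's arm, a damaging compound passes her filter. RAD52 inhibition appears to produce this state, so the order should wait until she has retested the shortlist with S1 nuclease, which destroys the remaining single strand.

1. Label as before, then apply 2 mM hydroxyurea for four hours with vehicle or compound, each with and without 50 µM mirin, an MRE11 inhibitor. Add unstalled controls and prepare two dishes per condition.
2. Treat the attached cells for 5–10 minutes with 0.5% Triton X-100 in 100 mM NaCl, 10 mM MOPS pH 7, 3 mM MgCl₂ and 300 mM sucrose.
3. Wash in PBS, followed by digestion buffer containing 30 mM sodium acetate, 10 mM zinc acetate, 50 mM NaCl and 5% glycerol at pH 4.6.
4. Incubate the paired dishes for 30 minutes at 37°C, one with 20 U/mL S1 and one without.
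5. Wash in digestion buffer, then PBS containing 0.1% BSA. Scrape, pellet, lyse and spread.
6. Measure IdU in dual-labelled fibres against vehicle samples digested identically.

A compound is suspect if shortening emerges with S1 and mirin restores the length. Before rejecting it, she needs two checks.

Because S1 also cleaves at daughter-strand gaps, she should stain IdU without denaturation. A 20-minute pulse marks nascent DNA, while 24 hours of labelling and a two-hour chase marks parental DNA. Degradation should raise the nascent signal, and mirin should suppress the rise. She should also use neutral comets to confirm that sampling precedes double-strand breakage, since resected breaks expose nascent DNA too.

Evidence for the RAD52 effect is limited, so her own paired samples should decide which compounds advance.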